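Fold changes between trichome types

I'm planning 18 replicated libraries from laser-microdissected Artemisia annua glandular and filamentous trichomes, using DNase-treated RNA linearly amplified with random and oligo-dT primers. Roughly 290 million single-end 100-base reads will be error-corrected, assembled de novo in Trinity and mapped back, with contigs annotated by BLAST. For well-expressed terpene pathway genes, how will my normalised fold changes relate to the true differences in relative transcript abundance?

The first consideration is amplification bias. Priming and copying favour some sequences over others, so read counts will be imperfect measures of one gene against another. A fold change, however, compares the same transcript between samples, and its amplification efficiency largely cancels. To distort the result, that efficiency would have to differ systematically between trichome types. With comparable RNA input and integrity, such differences should be small for abundant transcripts, which also escape most of the random dropout that affects rare ones.

Random priming will also copy ribosomal and plastid RNA, and their share could differ because glandular trichomes contain photosynthetic cells. This would shift ratios scaled to raw read totals, but ordinary TMM or median-ratio normalisation on nuclear protein-coding contigs largely removes the effect. The design provides about 16 million reads per library, so even losing half would leave ample depth for well-expressed genes.

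De novo assembly can split one gene across contigs or merge close paralogues, a relevant possibility for terpene synthases and cytochrome P450s in a heterozygous plant. Fragments of one transcript should retain the same ratio, and Trinity isoforms can be summed at gene level. Merging matters only when nearly identical copies have different expression patterns. Reads of 100 bases distinguish most family members, so this should affect occasional genes rather than the pathway as a whole.

The normalised fold changes should therefore track the true differences in relative abundance well, in both direction and approximate size, without a general distortion from amplification. A true eightfold difference should come out near eightfold. For genes almost exclusive to one trichome type, the enrichment will be clear, although its exact size will be imprecise because the denominator is close to background.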